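Skimming the zebrafish work, I'd have guessed that more Etv2 means more blood vessel cells. One pulse of this normally short-lived factor does turn on a vessel marker in muscle. But four pulses leave virtually no such cells, possibly because they need the factor to vanish, or die while it lingers.

My other reading concerns a copper enzyme that cleaves cellulose using ascorbate. When it stalls, fresh enzyme revives the reaction, while fresh enzyme plus extra ascorbate can do worse, probably through peroxide damage. In each, the very thing that gets the process going becomes harmful at a higher dose.

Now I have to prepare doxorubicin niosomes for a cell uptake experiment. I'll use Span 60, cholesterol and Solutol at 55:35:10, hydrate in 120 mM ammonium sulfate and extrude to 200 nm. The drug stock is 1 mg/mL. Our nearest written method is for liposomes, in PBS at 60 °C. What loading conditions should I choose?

Borrowing that method would mean assuming that a stronger stimulus must help, when it may wear out whatever has to respond. Heat would be my extra pulses or ascorbate, and the gradient my cells or enzyme. I'd end up discarding more drug in the supernatant.

Unlike Etv2, this stimulus can be dropped altogether. These particular membranes load better at room temperature, apparently because heating lets the gradient escape. The buffer is a separate fact to remember: pH 9 Tris gives roughly double the measured entrapment of PBS.

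I'll exchange into 0.1 M Tris just before mixing vesicles and drug 9:1, then keep them dark on the bench, sampling at 15, 30 and 60 minutes. A batch with Tris on both sides should show how much uptake needs no gradient.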